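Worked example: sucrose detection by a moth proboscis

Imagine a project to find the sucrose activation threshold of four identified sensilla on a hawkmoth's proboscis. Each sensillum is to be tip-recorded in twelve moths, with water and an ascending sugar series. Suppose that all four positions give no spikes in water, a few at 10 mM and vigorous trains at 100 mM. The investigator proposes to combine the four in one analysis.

Combining them is appropriate. Positions need to be excluded for water firing when some respond to it more than others, as on the worker bumblebee galea, where A-type sensilla 4–6 fire more than 1–3 and sorting does not in practice separate those spikes from the main sugar neuron's. Here every position is silent in water, so there is no such background, whichever neuron might produce it. The investigator should keep all four sensilla, fit the usual mixed model with moth as a random effect, and report the lowest concentration significantly exceeding water.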